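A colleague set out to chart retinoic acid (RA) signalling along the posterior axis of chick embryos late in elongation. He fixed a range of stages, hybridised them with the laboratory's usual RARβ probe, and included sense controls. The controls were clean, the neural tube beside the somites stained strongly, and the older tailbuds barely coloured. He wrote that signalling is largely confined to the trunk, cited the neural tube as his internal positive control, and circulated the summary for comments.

**Review.** The staining is technically sound, but the conclusion does not follow. A positive trunk demonstrates a working probe without showing that tailbud cells turn on RARβ when they receive RA. In fact, RARβ responds poorly in the late chick tailbud, where signalling is active.

He should repeat the series with antisense Crabp2, after excluding a Crabp1 template. This target has DR1/DR2 response elements, unlike the DR5 of RARβ, which may explain the difference. Sections should show it in mesoderm progenitors at HH19-22 and also in the neural chordoneural hinge by HH24. Raldh2 and Cyp26a stains on siblings would place the sources and sinks.

The essential control is to block signalling in the tailbud itself. He should incubate HH19-22 explants for 24 hours with 5 µM RAR and RXR antagonists or 1-10 µM disulfiram, then develop them alongside matched vehicle controls. Crabp2 should weaken, though not in every specimen. Support for this marker comes from small, qualitative samples, so his revised summary should include that check.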